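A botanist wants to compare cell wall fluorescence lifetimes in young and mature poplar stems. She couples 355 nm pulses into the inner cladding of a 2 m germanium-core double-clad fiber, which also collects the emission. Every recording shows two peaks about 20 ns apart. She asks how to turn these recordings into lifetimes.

Use only the second peak, opening a time gate in the dip before it rises.

1. What produces the first peak? The fiber fluoresces, chiefly near its launch end. Stem emission appears a round trip later, at roughly 10 ns per meter of fiber.

2. Why not filter the light and analyze everything? Fiber and stem emit at overlapping wavelengths, so the first peak survives and makes lifetimes too short.

3. How can she confirm the separation, which has had little testing across instruments? A water blank should show the first peak alone and be level throughout the gate.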